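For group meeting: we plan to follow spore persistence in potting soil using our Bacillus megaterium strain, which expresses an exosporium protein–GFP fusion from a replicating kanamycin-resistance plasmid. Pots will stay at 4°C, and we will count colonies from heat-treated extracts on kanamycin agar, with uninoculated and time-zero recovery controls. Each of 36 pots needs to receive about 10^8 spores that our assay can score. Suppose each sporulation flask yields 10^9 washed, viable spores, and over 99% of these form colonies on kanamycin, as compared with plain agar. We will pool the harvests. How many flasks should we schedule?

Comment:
We need 36 lots of 10^8 spores, or 3.6 × 10^9 altogether, and each flask gives 10^9. Before rounding up, we should consider whether a spore in the harvest is really one we can score, because any large discount would change the order.

The obvious candidate is plasmid loss during sporulation. A spore could carry fluorescent exosporium made by its mother cell without having inherited the plasmid, so it would glow and still fail on our plates. However, our figure comes from colony formation on kanamycin against plain agar, which is the very property we will use. At over 99%, each flask supplies at least 9.9 × 10^8 resistant spores. Loss later in the pots would require germination and division, and we expect very little growth from B. megaterium at 4°C. Dormant spores don't segregate plasmids, and any that germinate and lose heat resistance have properly left the population we are following.

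We could also get low counts because the fusion makes spores cling to peat, or because heating costs us some. Our time-zero recovery measures those losses together. They affect the fraction we get back, whereas the target is what each pot receives. Even in a kilogram of soil we would start at 10^5 per gram, which leaves room for imperfect extraction. In the other direction, native spore formers that tolerate kanamycin could pass for survivors, but the uninoculated pots will show that background, and it has no bearing on how much we harvest.

That leaves the margin. Four flasks give at least 3.96 × 10^9 scorable spores, about 10% above requirement. The yield is already stated after washing, pooling evens out differences between flasks, and the excess amounts to more than three extra doses for titring and small recovery samples. With a target of roughly 10^8, a few percent lost in pipetting won't matter. Three flasks would fall clearly short, and we can be confident on these figures that four will do. We'll schedule four.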